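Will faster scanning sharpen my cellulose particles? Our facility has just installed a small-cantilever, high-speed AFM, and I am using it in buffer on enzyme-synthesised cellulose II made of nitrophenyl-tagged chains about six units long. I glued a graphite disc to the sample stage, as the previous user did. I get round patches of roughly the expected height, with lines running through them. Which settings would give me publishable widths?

Change the support first. Graphite tends to give soft, rounded, badly tracked features with this material, and speed is unlikely to cure that. Their believable height says nothing about whether the widths are right. Switch to freshly cleaved mica, which shows rigid sheets. Air-dry a 4 mg/mL aqueous suspension on it for 16 hours, using 60 µL per cm², then rinse, rehydrate in buffer and tap gently. Label your widths as those of dried, rehydrated sheets on mica. The evidence is thin, so check both supports with one batch on your instrument.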